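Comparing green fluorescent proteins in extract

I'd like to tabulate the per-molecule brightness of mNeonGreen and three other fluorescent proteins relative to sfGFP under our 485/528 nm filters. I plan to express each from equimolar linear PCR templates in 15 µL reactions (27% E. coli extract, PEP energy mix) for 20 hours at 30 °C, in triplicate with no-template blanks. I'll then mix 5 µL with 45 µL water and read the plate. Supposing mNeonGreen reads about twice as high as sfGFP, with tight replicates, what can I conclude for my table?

Each blank-corrected reading is the number of mature fluorescent molecules multiplied by the signal per molecule under these filters. A brightness ratio therefore requires the first quantity to be known or equal across proteins.

Equimolar templates do not ensure that. The extract contains nucleases that degrade linear DNA and mRNA, and its ribosomes translate different coding sequences at different rates, especially when the sequence near the start codon changes RNA folding. The PEP mix supports synthesis for only a limited period, so twenty hours does not let a slow template catch up. The long incubation helps chromophores mature, provided oxygen is available, but does not rescue misfolded protein, and sfGFP was selected to fold unusually well. A twofold difference in mature yield would account for the entire result, and differences that large are ordinary in extract. Tight replicates would simply reproduce them, while the blanks remove only background.

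The later handling is less worrying. Water dilutes the buffer tenfold but should leave the pH close to that of the spent reaction, which would need to be distinctly acidic to quench these two proteins much. Extract protein should limit adsorption to the plate. The filters weight the two spectra differently, but that is part of the quantity requested.

The result therefore shows that mNeonGreen gives about twice the fluorescence per reaction under these conditions, and it cannot be entered as per-molecule brightness. Although mNeonGreen is intrinsically bright, a plausible ratio does not establish equal yields. For the intended table, each protein should be purified, its mature chromophore concentration measured by absorbance with an appropriate extinction coefficient, and a dilution series read in a common buffer at 485/528 nm. The slopes of fluorescence against concentration, divided by the sfGFP slope, are the values to enter.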